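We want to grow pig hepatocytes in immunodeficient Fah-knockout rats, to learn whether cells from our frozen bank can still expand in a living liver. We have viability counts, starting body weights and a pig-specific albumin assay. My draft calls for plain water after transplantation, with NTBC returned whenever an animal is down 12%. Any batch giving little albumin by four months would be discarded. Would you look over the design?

You could end up discarding good cells because their hosts died before the grafts had time to grow. Off NTBC, these rats typically die in a week or two, and body weight gives no dependable warning of liver damage. That weakness belongs to the host, so expect it with pig cells too. Even continuous low dosing only delays death to around three weeks. The essential change is to restore full protection by date.

First, establish your colony's limits in a few untransplanted animals. Seek a concentration giving marked injury with longer survival, starting near 0.2 mg/L. A level of 0.05 mg/L offers essentially no protection, while 0.5 mg/L leaves injury mild. Next, select the longest phase they tolerate over several rounds, considering survival, ALT, AST and fibrosis. Seven days is the likely answer, and nine can kill about half. Use Ki67 to verify that cycling drives a few percent of host hepatocytes to proliferate and that retrorsine prevents it.

Then hold recipients on 5 mg/L and give intraperitoneal retrorsine at 30 mg/kg a fortnight before surgery. A week later, start the calibrated cycle, by default **seven days on 0.2 mg/L and four days on 5 mg/L**. Infuse 2.5 million cells into the portal vein at surgery, and continue the cycle to the end, with every water change dated for staff. A rat that is ill or losing weight gets early rescue or a humane endpoint. A thriving rat still gets its full dose on time.

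Finally, track pig albumin and measure the pig-marker-positive share of whole sections from three lobes.

This regimen has only modest support, from human grafts, and the benefit of timing alone is unknown. Human cells need about seven months to fill roughly a third of the liver. Pig cells may differ, so include a fresh-cell control before setting any discard deadline.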